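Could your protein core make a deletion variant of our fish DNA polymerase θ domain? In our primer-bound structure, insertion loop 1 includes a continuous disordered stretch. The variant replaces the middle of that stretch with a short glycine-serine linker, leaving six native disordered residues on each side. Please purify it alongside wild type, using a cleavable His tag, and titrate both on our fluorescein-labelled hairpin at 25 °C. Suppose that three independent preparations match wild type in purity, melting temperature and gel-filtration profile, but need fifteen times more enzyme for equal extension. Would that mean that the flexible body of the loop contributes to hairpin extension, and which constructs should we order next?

A fifteenfold loss would be attributable to the removed residues unless the deletion had damaged something else. The strongest rival explanation is mechanical: shortening a loop can pull on its ordered anchors and displace primer contacts without changing global stability. Here, though, six disordered residues remain on each side of a flexible linker. Those twelve residues alone can span roughly 40 Å when extended, and the linker adds more, so substantial strain is unlikely. The cut also spares the residues seen in the structure.

A mostly inactive preparation could produce the same titration shift. That would require over ninety percent of the variant to be dead in three independent purifications while matching wild type in purity, melting temperature and gel filtration. Ordinary misfolding or aggregation fits that pattern poorly, and concentration errors from losing a few aromatic residues would be far too small. The tag is cleavable, both proteins meet the same fluorescein label, and 25 °C is a mild temperature for a fish enzyme.

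Disorder in the structure is no argument against function, because a mobile segment can contact DNA transiently or help capture a short paired end. The titration would not separate binding from catalysis, or show that the effect is unique to hairpins, but the proposed conclusion claims neither. What remains open is whether the segment supplies length, overall composition such as charge, or a particular sequence. Restoring its length in two different ways separates those possibilities.

Yes, that result would show with good confidence that the loop's flexible body contributes to hairpin extension. Make the deletion as designed, then order two constructs of native length, one with the deleted segment replaced by glycine-serine and one with its sequence scrambled. Rescue by both would indicate length, rescue by the scramble alone would indicate composition, and rescue by neither would point to specific sequence.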